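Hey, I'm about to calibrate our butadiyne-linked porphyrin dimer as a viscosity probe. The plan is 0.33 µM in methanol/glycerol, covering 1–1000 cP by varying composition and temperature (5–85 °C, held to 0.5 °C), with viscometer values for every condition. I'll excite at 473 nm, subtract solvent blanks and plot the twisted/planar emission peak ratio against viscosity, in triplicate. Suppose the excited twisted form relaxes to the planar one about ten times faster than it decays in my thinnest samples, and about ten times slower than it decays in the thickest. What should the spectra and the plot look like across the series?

Picture a dimer that has just absorbed at 473 nm, which favours the twisted conformer. It can either decay while twisted or rotate into the lower-energy planar form and emit further to the red. In your thinnest samples, about 91% flatten first, while in the thickest only about 9% do. The twisted/planar ratio therefore follows the decay rate divided by the rotation rate, going from about 0.1 to 10, multiplied by a factor for relative brightness and detection.

The molecule also feels temperature, which could change rotation or decay independently of viscosity. However, rotation about the butadiyne has little intrinsic barrier, so solvent friction dominates. Thermal energy changes by only about 30% across your range, against a hundredfold change in the rate ratio. Direct effects would need to be severalfold to spoil the trend, and your overlapping viscosities at different temperatures will reveal any smaller offsets.

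During equilibration, its solvent could change, since methanol boils at about 65 °C. Keep the cuvettes capped and reserve the hottest points for glycerol-rich mixtures. You lose no range, because methanol-rich mixtures reach 1 cP near room temperature.

You should see the longer-wavelength planar band dominate in thin samples and give way smoothly to the shorter-wavelength twisted band in thick ones, with fairly steady peak positions. The ratio should rise monotonically by up to roughly a hundredfold, with different temperatures falling close to one curve. On log-log axes, expect a roughly straight middle with a slope of up to about two-thirds, and some flattening at the ends from band overlap and direct excitation of planar dimers.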